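Affinity-purified protein from the "endotoxin-free" E. coli strain ClearColi passes a TLR4 test yet still activates human immune cells. The strain makes lipid IVA, which does not trigger human TLR4, so endotoxin removal looks unnecessary. Keep it anyway: polymyxin B resin strongly reduces the preparation's activity on sensitive monocytic reporters.

The test cells matter. A preparation that is silent on HEK293 TLR4 cells strongly activates THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Their parent line, which does not sense ultrapure LPS, responds only weakly, despite responding strongly to synthetic TLR2 ligands. Untreated protein also raises CD83 and CD86 on human monocyte-derived dendritic cells. The rise is much smaller than with ordinary BL21 protein, but could be mistaken for your protein's own effect.

The same protein made in HEK293 cells leaves the engineered THP-1 reporters silent, which points to bacterial contaminants. Their identity is unknown. TLR2-stimulating contaminants may follow lipid IVA onto the resin, although nonspecific sample loss could also explain the drop. Extra CD14 is one possible reason for the engineered reporter's sensitivity.

Where practical, make the protein in mammalian cells to avoid this background. For ClearColi protein, these conditions work:

1. Dialyze the purified protein into phosphate buffer at pH 7.4 with 150 mM NaCl. Save an untreated sample.
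2. Wash 200 µl of polymyxin B resin twice with endotoxin-free PBS.
3. Mix it continuously with 1 mg of protein in 1 ml for 8 hours at room temperature, then remove the beads.

Check protein recovery and function before treating the whole batch. Compare treated and untreated samples on the THP-1 reporters with all three added genes, using 50,000 cells in 100 µl for 24 hours. Match protein concentrations so that loss cannot pass for cleanup, and include buffer, ultrapure LPS and lipopeptide controls. Standard LPS won't do, because it activates even reporters with no TLR4 response.

This behavior is established for just one cobalt-purified protein, and the resin's benefit on one reporter clone. Don't count on complete cleanup. Other proteins, other purification methods and primary cell responses after treatment remain open, so check any preparation destined for immune cells. Cleanup is unnecessary for uses insensitive to bacterial ligands, such as structural work.

If untreated protein is silent on the engineered THP-1 reporters and the controls work, this assay shows no need for resin. If it is active, treat it, retest and confirm on your own cells. If activity persists, compare a version made in mammalian cells before crediting your protein with the response.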